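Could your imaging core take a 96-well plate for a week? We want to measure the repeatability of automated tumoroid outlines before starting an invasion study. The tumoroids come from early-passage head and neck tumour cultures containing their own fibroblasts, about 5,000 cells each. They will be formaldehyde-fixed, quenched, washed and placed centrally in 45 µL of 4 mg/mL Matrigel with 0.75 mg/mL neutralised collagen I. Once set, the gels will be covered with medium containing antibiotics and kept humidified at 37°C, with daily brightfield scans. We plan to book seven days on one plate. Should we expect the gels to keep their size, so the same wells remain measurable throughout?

My first concern with fibroblasts in a soft Matrigel and collagen mixture would be contraction. They can pull on the collagen, shrink the gel and detach it from the well within days. That requires living cells generating force, however, and yours will be fixed before embedding. The same fact rules out growth, invasion and ongoing protease secretion, so the fibroblasts should simply be part of the object being outlined.

Could leftover formaldehyde alter the matrix? Quenching and washing should leave very little, particularly from objects of only 5,000 cells. I also see little reason for the gel to fail unaided. Matrigel at 4 mg/mL is soft but should set, the neutralised collagen adds a supporting network, and holding it at 37°C keeps it gelled. Brief daily scans are unlikely to cool it enough to matter.

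That leaves drying and contamination. The gels are submerged in a humidified plate, so modest evaporation over a week should lower the medium level without exposing them. Antibiotics and ordinary clean handling make contamination a small risk. A tumoroid might settle while the gel is setting, but that would establish its starting position and should not cause progressive shrinkage.

So yes, I would expect the gels to keep their size and the same wells to remain measurable, and I am quite confident of that. Go ahead with the seven-day booking on one plate as planned. The result will describe outline repeatability for stable, fixed objects, while gel stability with live tumoroids will be a separate matter for the invasion study.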